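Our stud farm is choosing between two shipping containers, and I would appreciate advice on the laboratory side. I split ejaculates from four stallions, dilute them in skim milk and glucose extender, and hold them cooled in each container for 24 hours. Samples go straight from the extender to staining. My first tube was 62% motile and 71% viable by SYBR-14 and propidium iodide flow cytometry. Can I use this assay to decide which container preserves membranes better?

The usual first choice is to stain the sperm live and gate on single cells, and that is right here.

That approach becomes misleading in capacitating media containing albumin, bicarbonate and calcium. There, motile sperm agglutinate and are lost from the gate, so viability can read 20–30 points low, and you would need a fixable dye, fixation and disaggregation. Your sperm are in milk-based extender, where that agglutination is not expected. Your viability also sits nine points above motility, which makes sense because some intact sperm do not swim.

Carry on with SYBR-14 and propidium iodide according to the kit instructions. Keep warming, dilution and staining times identical, and set the dead-cell boundary with a killed aliquot. Exclude debris, use the same gates throughout, and report the percentage of sperm that are SYBR-14-positive and propidium iodide-negative. Calculate the difference between containers within each ejaculate, then summarize by stallion.

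Keep recording total motility beside each result, and favor the container that consistently maintains both.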